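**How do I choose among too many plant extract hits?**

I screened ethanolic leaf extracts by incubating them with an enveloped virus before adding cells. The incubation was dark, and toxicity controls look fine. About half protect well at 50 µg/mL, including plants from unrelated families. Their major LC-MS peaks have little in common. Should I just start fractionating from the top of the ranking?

**Best answer**

First find out how much protection pheophorbide A explains. Most alcoholic leaf extracts contain this chlorophyll degradation product, and it can work at tens of ng/mL despite dark incubation. At your dose, one part per thousand gives 50 ng/mL, which you would overlook among the major peaks. Rejecting everything that contains it would throw away good leads too.

Buy an authentic standard and quantify it in each extract by HPLC at 650 nm. Then titrate the standard three separate times using your virus, cells and lighting. Labs have had mixed results, so do check this yourself. If it is inactive at your extracts' levels, correcting adds little.

Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where h is the slope. Set c to extract dose times pigment mass fraction, and subtract P(c) from what you observed. Dilute whenever the prediction is almost complete protection, because that ceiling conceals other actives.

Among extracts protecting above 80%, pursue the largest excesses that clear the uncertainty in both numbers. Recalculate after each separation, as pigment collects in certain fractions. The remainder might still be tannins or related pigments, so a new antiviral is not guaranteed.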